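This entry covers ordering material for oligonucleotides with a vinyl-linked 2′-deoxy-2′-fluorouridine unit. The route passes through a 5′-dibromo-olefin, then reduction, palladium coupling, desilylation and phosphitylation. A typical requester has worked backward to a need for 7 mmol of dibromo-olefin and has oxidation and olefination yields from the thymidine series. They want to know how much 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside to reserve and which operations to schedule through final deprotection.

Yields from unprotected thymidine do not transfer to this uridine, which can give mostly unusable polar material unless N3 is protected. Reaction of uracil with the aldehyde is suspected but unproven.

1. Divide the required dibromo-olefin by 0.35, because roughly two thirds survives protection and detritylation, and about half of that survives oxidation and olefination. For 7 mmol, reserve 20 mmol plus a pilot allowance.
2. Install the N3 benzoyl first, while the trityl shields the 5′-oxygen. Treat with benzoyl chloride (1.5 equivalents) in pyridine containing diisopropylethylamine (1.8 equivalents) for 3–4 hours at room temperature, then work up.
3. Release the alcohol with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane for one hour. Neutralize, purify and check that the imide NH is absent, since the budget depends on intact protection.
4. Pilot the IBX oxidation (2.5 equivalents) and CBr₄/PPh₃ olefination (2 and 4 equivalents). If the product is mostly polar, recheck the benzoyl, because forcing conditions will not help.
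5. Schedule no separate debenzoylation. The group withstands the remaining building-block steps and leaves during the oligonucleotide's final ammonia treatment.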